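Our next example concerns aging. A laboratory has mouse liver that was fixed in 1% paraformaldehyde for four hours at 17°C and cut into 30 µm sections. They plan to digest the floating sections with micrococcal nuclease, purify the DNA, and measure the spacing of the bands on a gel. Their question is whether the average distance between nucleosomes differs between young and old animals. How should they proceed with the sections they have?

Titrate the nuclease on a few of those sections until you get a clear ladder, and match the extent of digestion between the age groups. That matters because the enzyme trims fragments as it works, so unequal digestion can masquerade as different spacing.

Now, some of you will remember that floating sections sometimes have to be about 10 µm thick. That requirement arises when you do Hi-C with MboI, which digests thicker fixed liver poorly. But look at which enzyme is in this tube. Micrococcal nuclease works well in lightly fixed liver at 30 µm, and there is no restriction digest anywhere in the experiment. Nor has this tissue spent days in strong fixative, which could block the nuclease too. They have no reason to cut new sections.

So they carry on in the ordinary way. They stop the reaction, reverse the crosslinks, and run the purified DNA beside size markers. They plot fragment length against band number, take the slope as the nucleosome repeat length, and compare those slopes across animals.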